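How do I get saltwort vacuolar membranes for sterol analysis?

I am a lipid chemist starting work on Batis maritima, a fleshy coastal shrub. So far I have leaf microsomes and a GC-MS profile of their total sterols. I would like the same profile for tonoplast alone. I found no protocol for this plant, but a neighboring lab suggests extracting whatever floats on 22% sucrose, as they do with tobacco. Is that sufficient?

It is sufficient only if the tonoplast actually floats there. In another succulent halophyte, Salicornia bigelovii, the shoot tonoplast sits near 26–31% sucrose (1.11–1.13 g/mL). That is an approximate value which may not apply to Batis, but it means you could end up analyzing an unrepresentative scrap of membrane.

Check by sedimenting microsomes, made in buffer osmotically matched to leaf sap, into a continuous 20–45% (w/w) sucrose gradient. Allow about 14 hours at 4°C and 100,000 × g. Measure sucrose by refractometry in twelve equal cuts, and ask your neighbors to blot each for V-ATPase. Choose the cuts carrying the bulk of the summed signal. You can extract those directly, or make larger batches at the interface of two steps that closely flank their density.

Have the same cuts tested for P-type H⁺-ATPase, PsbA, and mitochondrial and endoplasmic reticulum markers. The first is especially relevant because it marks plasma membrane, which is rich in sterols and could distort your profile. Report any overlap with your compositions.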